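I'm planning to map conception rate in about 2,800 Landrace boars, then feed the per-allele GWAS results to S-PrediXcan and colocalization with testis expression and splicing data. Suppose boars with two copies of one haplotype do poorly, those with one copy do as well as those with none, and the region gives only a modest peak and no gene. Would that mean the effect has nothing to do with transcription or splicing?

No. That pattern looks recessive, and a per-allele scan retains only about a third of the chi-square signal from a fully recessive allele at 20% frequency. For Brown Swiss bull fertility, recessive statistics uncover missed loci and yield candidate genes, even with dosage-based prediction models. Whether pigs benefit too is something to check by running both inputs.

Rescan with reference homozygotes, heterozygotes and alternate homozygotes coded 1/0/0 and then 0/0/1, requiring minor allele and tested homozygote frequencies above 0.5%. Take the coding with the smaller P value at each variant, and reverse the 1/0/0 signs so that effects refer to the alternate allele. Send this set and your additive set through identical S-PrediXcan and colocalization analyses.

If extra genes appear, repeat the scans, selection and S-PrediXcan on simulated null traits that preserve the boars' relatedness. Use empirical thresholds if those P values are inflated. Even with a clean null, the genes remain candidates.

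Keep the region on your list, and pursue any gene that colocalizes and survives the simulation.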